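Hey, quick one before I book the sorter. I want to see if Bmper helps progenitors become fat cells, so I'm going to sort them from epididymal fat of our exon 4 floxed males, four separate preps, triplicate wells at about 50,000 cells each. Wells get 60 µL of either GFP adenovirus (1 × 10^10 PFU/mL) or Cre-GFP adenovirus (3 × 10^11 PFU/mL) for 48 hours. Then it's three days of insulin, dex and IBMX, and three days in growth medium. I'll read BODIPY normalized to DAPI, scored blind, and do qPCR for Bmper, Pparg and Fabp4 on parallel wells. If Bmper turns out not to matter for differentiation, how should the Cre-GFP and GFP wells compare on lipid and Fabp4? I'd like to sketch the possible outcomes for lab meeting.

The comparison isolates Bmper only if both sets of wells receive a similar viral burden. At 60 µL, GFP wells get 6 × 10^8 PFU, or about 12,000 per cell. Cre-GFP wells get 1.8 × 10^10 PFU, or about 360,000 per cell. Equal volumes therefore deliver a 30-fold difference in dose.

That gap would be harmless only if the cells were indifferent to virus across this range. Adipose progenitors take up adenovirus inefficiently, but both doses exceed the usual rough range of hundreds to a thousand PFU per cell. Heavy exposure can provoke inflammatory signalling, growth arrest and cell loss, all of which hinder adipogenesis. Normalizing to DAPI corrects for cell number, but cannot correct for stressed survivors or lost confluence. Reduced Bmper mRNA would support deletion without showing that deletion caused the phenotype.

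Cre itself could also affect differentiation or Bmper expression, since high levels can damage DNA independently of the floxed allele. With modest, matched doses, this would probably be a secondary effect. Here it is likely to be amplified by the excess virus, and GFP alone cannot control for it.

If Bmper does not matter, the Cre-GFP wells will still most likely show less lipid and lower Fabp4, probably with lower Pparg and fewer nuclei, mimicking a requirement for Bmper. Before booking the full sort, dilute the Cre stock 30-fold to match, then titrate both viruses down to the lowest equal dose giving good exon 4 deletion and comparable GFP positivity and viability. Include uninfected wells and non-floxed cells given each virus. For lab meeting, sketch the corrected design: similar lipid and Fabp4 despite efficient deletion means no detectable requirement, a drop confined to floxed cells supports a role for Bmper, and a similar drop in both genotypes indicates a Cre or vector effect.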